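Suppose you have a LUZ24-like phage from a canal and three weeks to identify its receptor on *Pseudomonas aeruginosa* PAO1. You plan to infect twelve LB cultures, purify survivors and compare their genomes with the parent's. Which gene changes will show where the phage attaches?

**Why might the usual LB selection fail?** Some LUZ24-like phages kill PAO1 too weakly there to select resistant mutants. In acetate minimal medium, they clear it and select mutants lacking their receptor, Psl.

**Is scarce Psl in LB responsible?** Possibly, but growth rate or O-antigen shielding could also explain the difference.

**What should you do?** Labs get differing results, so follow OD600 in both media beside phage-free controls. Keep LB if it gives clearing and confirmed receptor mutants. Otherwise, select in minimal medium if infected cultures clear there.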